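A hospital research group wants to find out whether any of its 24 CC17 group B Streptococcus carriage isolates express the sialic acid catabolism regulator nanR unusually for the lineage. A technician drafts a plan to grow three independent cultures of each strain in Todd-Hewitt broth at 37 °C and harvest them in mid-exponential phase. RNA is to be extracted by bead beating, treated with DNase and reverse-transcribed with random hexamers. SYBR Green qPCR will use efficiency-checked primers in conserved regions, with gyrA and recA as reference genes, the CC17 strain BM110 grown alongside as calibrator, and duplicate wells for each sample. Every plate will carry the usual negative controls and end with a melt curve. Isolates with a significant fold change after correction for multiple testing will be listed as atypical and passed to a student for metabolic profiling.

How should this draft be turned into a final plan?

Relative qPCR is most easily interpreted when the calibrator is a true baseline, such as an untreated culture or a mutant's parent. BM110 has no such relationship to these isolates. It belongs to CC17, but being a reference strain does not make its nanR expression typical of the lineage. If it carries a regulatory or sialic acid pathway variant of its own, many ordinary isolates could differ significantly from it, while one sharing its peculiarity would pass as normal. Whether BM110 is unusual is unknown from the draft, yet the student's whole list depends on it. Correction for multiple testing would not help, because the differences would be real.

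The bench work raises fewer concerns. Conserved primer sites and efficiency checks make sequence-driven artefacts unlikely within one clonal complex. DNase, negative controls and melt curves address contamination and spurious products, while two reference genes and a common growth phase limit normalisation error. Glucose in Todd-Hewitt broth may dampen sialic acid catabolism, which restricts the conclusion to this condition but leaves the comparison fair.

A better baseline is already available at no cost. The 24 isolates sample the lineage directly, and their median will be little affected by a few unusual members.

The final plan should keep the laboratory protocol and change the definition of atypical. Each isolate's mean normalised Cq across its three cultures should be compared with the panel median. It should go to the student only if the difference is significant after correction and exceeds a preset margin, such as both twofold and three scaled median absolute deviations. BM110 should remain on the plates to link runs and be placed on that distribution like any other strain. If no isolate qualifies, that is a valid answer.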